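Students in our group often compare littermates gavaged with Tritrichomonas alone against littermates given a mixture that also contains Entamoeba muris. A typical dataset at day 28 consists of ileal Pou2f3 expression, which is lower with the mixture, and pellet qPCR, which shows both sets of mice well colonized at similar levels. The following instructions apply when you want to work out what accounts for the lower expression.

1. Quantify Tritrichomonas by qPCR in each mouse's cecal contents, because pellet copies can stay level while cecal burden falls.
2. Do not substitute ileal contents or cecal succinate. The former amplify unreliably, and the latter can remain high despite weaker responses.
3. Graph Pou2f3 against cecal and pellet copies separately. Expect cecal copies to track it, but check, since the evidence is limited.
4. Compare groups at similar cecal burdens before invoking metabolism or suppression. A remaining gap suggests another mechanism, whereas one common line supports burden without proving causation.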